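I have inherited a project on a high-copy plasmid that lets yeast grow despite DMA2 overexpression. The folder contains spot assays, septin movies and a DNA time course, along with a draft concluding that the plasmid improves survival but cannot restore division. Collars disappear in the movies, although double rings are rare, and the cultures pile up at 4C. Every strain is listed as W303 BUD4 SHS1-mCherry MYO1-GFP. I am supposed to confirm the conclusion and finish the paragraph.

The "BUD4" in those genotypes catches my eye, because W303 normally has a frameshift there. Someone repaired it, presumably to see stable split rings, and the whole conclusion now rests on that version. Hyperactive Tem1 gives this same pattern in repaired cells, yet restores division in truncated ones. My plasmid may or may not behave like it, and repeating the existing strains cannot tell me.

I need vector and plasmid, each with and without GAL-DMA2, under both alleles. A knockout would be a misleading shortcut, since it lets septins clear without any suppressor.

All eight will get spots and a DNA time course, with galactose added half an hour before G1 release and samples running into cycle two. Provided the vector strains show the block in both backgrounds, the deciding question is where 1C reappears.

I will also film the truncated GAL-DMA2 pair alongside the repaired four. Vanishing collars count as cleared even without double rings, and constriction gets its own score. My paragraph will state clearance, constriction, division and growth for each allele.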